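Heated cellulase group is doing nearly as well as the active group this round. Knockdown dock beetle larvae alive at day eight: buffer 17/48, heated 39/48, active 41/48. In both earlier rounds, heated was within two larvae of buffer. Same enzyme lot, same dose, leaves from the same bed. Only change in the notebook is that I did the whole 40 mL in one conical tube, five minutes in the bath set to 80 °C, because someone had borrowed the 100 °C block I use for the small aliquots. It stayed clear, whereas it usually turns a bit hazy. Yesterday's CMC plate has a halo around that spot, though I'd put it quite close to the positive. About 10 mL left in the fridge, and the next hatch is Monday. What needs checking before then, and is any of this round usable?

Your heated cellulase is very probably still active. A 40 mL tube warms slowly and would not have reached 80 °C in five minutes, which fits the missing haze, the halo and the survival. A mix-up or carryover of active enzyme is a distant second.

Before Monday:

- Save most of the leftover as it is, and heat a small aliquot at 100 °C for ten minutes.
- Spot leftover, reheated leftover, active enzyme and buffer far apart on fresh CMC, with active dilutions to estimate how much survived. A halo that disappears on reheating confirms residual activity.
- Prepare Monday's control in your usual small aliquots at 100 °C and test it before feeding. A beaker of boiling water and screw-cap tubes will do if the block is missing.

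If the leftover gives no halo, check with a reducing sugar assay, then look for a dosing or labelling error.

The active versus buffer comparison is usable, at 85% against 35% survival. This round cannot show that rescue requires catalytic activity, so that claim rests on your earlier two rounds and Monday's. Report the heated group with its deviation and measured activity, and keep it out of the pooled inactive controls. If only a little activity survived, add a lower dose next time, as you may be using much more than you need.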